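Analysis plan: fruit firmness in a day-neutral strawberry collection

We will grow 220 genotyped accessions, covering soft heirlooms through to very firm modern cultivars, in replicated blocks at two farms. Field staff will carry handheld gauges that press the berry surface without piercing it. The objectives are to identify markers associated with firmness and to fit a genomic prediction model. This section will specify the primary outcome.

After gauging, trained assessors will score each berry's skin and flesh separately on nine-point scales. In June-bearing families of widely varying firmness, such scores reveal associations missed by a compression tester that correlates with them. This is unconfirmed for our collection and gauges, so we will estimate each trait's broad-sense heritability and its predictive ability, correlating genomic predictions with withheld accession means over 100 random 80:20 splits. Agreement between methods will not determine the choice. Both scores will be primary outcomes unless the gauge matches them on both estimates.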